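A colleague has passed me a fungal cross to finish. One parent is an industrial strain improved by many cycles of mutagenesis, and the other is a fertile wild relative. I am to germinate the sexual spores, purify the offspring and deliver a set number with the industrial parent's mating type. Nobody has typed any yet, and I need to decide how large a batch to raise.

Simply doubling the target assumes that both types survive equally well. With so much mutagenesis behind one parent, rearrangements or harmful mutations could remove one type disproportionately, however randomly I pick. I will therefore type 50–100 viable offspring, unselected for productivity, and divide my target by the fraction that has the wanted type. Using that fraction's lower confidence limit, with allowances for chance and failed cultures, gives me a cautious batch size. If I cannot run the pilot, I will assume a pessimistic fraction and freeze spare spores.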